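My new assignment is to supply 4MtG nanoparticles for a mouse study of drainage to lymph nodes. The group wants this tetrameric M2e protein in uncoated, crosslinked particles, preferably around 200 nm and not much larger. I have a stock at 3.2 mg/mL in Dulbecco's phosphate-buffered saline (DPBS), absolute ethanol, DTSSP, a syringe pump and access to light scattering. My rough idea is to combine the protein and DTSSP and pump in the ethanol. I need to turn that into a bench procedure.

I need to change the order in that sketch. I was picturing the crosslinker catching the particles while they were still tiny, but with 4MtG, more DTSSP during desolvation means bigger particles. Leaving it out gives smaller ones, which is what the drainage work calls for. I can't count on extra ethanol to compensate, as the ratio has little influence on size. So I'll form the particles first and fix them once they are back in buffer.

To form them, I'll stir 1.2 mL of the stock at 600 rpm at room temperature and pump in 4.8 mL of absolute ethanol at 1 mL/min. That takes just under five minutes, and the DTSSP stays on the shelf throughout.

Next I'll spin at 15,000 × g for 15 minutes, still at room temperature, remove the supernatant and sonicate the pellet into 1 mL of DPBS. The group wants no coat, so plain buffer will do.

Only now does the DTSSP go in, to a final 5 mM, with an hour of stirring at 4 °C. I'll quench with 30 mM Tris-HCl, pH 7.4, for 15 minutes. Then I'll spin at 20,000 × g for 30 minutes at 4 °C and sonicate into a fresh 1 mL of DPBS. I'll write down the sonication settings so that later batches get the same treatment.

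Light scattering should give an average of roughly 200 nm. I also want a protein assay, since some material could dissolve when I resuspend the unfixed pellet. My input is 1.2 mL times 3.2 mg/mL, or 3.84 mg, so recovery is the final protein mass divided by 3.84 mg.

I'll book the instrument for the same day, make the batch in this order, and hand it over labeled with its measured diameter and protein concentration.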